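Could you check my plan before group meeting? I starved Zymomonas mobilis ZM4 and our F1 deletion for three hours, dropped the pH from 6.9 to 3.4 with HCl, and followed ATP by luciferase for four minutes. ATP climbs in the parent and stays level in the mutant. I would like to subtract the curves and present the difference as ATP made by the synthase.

That subtraction could overcredit the synthase, because a starved F1 deletion can also lose substrate-level ATP production. An FO deletion with healthy metabolism can still gain ATP after acid.

Repeat with wild type and both deletions, splitting each starved batch into acid, mock and 5 mM glucose treatments. Correct each ATP change for its mock, then look at glucose first. Subtract a mutant's acid response only if its glucose response is near wild type's. Call that difference provisional and the mutant's remaining rise unexplained. If neither qualifies, present no synthase share.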